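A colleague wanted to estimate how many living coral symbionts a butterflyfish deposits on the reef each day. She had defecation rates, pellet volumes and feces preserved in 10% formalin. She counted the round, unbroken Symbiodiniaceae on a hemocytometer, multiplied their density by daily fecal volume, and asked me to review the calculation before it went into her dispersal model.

Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue, whereas previously dead cells absorb it. Her estimate probably runs high, because dead cells can look unbroken, but the same vials can correct it. She should stain aliquots for five minutes at 0.16% final concentration and count golden-brown cells as alive at fixation, excluding blue ones. Daily delivery is their dilution-corrected density multiplied by daily fecal volume. Evidence is limited, so she should first confirm that identically fixed healthy and heat-killed symbionts separate. Her model should not assume that live cells can divide.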